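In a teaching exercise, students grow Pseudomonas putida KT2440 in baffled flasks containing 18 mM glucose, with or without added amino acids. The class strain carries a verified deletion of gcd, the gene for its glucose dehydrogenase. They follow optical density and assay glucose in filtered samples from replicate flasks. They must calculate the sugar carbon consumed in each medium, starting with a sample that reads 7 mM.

A fall in glucose measures carbon consumption provided that the sugar is not merely being converted to something that stays in the medium. Aerated pseudomonads often break this condition by releasing gluconate and 2-ketogluconate, which must then be added to the remaining glucose. A gap in a genome annotation would not remove that concern, since Burkholderia with no assigned enzyme can convert most of their glucose.

In KT2440, however, Gcd is the experimentally established route to extracellular gluconate, and the class strain has had it deleted. Glucose is imported and phosphorylated, so the usual calculation is appropriate.

Subtract each reading from the concentration in uninoculated medium and multiply by six. The first sample gives 6 × (18 − 7) = 66 mmol/L of sugar carbon consumed. Repeat for every flask, plot consumption against growth, and compare the media at matching times using replicate variation. When checking that biomass is plausible, remember that amino acids also supply carbon and that some consumed carbon is respired.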